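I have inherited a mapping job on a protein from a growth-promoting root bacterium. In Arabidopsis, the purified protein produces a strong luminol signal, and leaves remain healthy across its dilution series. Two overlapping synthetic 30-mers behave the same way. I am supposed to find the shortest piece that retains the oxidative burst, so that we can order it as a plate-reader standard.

Do the healthy leaves matter? They would if the parent killed tissue and I were mapping that response, since a free peptide can give a burst yet kill only as a carrier fusion. Here even the parent causes no death, and the burst is all I need. Synthetic peptides suit that readout.

I will trim the shared overlap, test leaf discs at 1 µM, retest negatives at 10 µM and compare half-maximal concentrations. The shortest peptide that retains potency becomes our standard, labelled with its assay and dose.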